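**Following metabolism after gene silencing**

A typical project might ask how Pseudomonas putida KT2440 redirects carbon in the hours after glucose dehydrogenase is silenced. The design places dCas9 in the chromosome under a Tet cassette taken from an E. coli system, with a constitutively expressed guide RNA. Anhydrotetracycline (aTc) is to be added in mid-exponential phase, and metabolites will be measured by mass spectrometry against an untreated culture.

This design requires the target to remain active until aTc arrives. If dCas9 is made beforehand, both cultures may already be silenced, and the time course will miss the transition.

Good behaviour in E. coli does not exclude this. In an EM42-derived P. putida strain, at least one TetR/PtetA cassette that E. coli regulates is on almost regardless of inducer, even from a low-copy plasmid. Reports from different laboratories diverge, and other Tet designs induce from about twofold to several hundredfold in this species. A chromosomal copy in KT2440 must therefore be judged directly.

1. Build a reporter with GFP in place of dCas9. Keep the cassette, flanking DNA, integration site and strain the same, because a similarly named construct may behave differently.

2. Prepare a background strain with an empty insertion. Also prepare E. coli carrying the reporter cassette, and its empty-vector counterpart.

3. Grow three independent reporter clones of each host for 2 h, with and without 0.5 µM aTc, alongside the background strains.

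4. Measure fluorescence by cytometry or per OD. Subtract the matching host's background, then divide the induced value by the uninduced value.

5. Confirm that E. coli induces. If it does not, examine the construct and aTc stock before interpreting anything else.

6. Inspect the uninduced KT2440 signal, which matters most. A signal near background, with clear fluorescence after induction, indicates a switch. A bright signal makes the off state unreliable, and a ratio near 1 in bright cells indicates constant expression.

7. In the actual silencing strain, compare target mRNA with and without aTc against a non-targeting guide control, since even a little dCas9 can repress a gene.

If the cassette fails, a replaced or retuned regulator is a reasonable candidate, but it must pass the same tests. Commit samples to mass spectrometry only with a strain whose target stays expressed until aTc is added.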